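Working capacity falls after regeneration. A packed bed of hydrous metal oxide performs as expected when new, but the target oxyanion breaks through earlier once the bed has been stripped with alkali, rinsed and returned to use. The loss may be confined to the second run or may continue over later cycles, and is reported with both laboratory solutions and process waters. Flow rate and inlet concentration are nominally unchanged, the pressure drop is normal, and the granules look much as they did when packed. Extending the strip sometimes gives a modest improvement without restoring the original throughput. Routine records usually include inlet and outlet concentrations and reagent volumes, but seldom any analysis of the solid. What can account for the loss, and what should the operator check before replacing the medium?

The likeliest cause is incomplete reconditioning. Alkali leaves the surface negatively charged, and water alone restores it very slowly. Check whether the outlet pH exceeds the inlet pH, and if so, wash with dilute acid at about pH 3 to 4 until it holds at the service value.

Next, compare the amounts loaded and stripped. Incomplete stripping often gives one drop followed by a plateau, and stronger or warmer alkali may help, within the medium's limits. Use the actual feed, since with iodate on zirconium oxide, concentrated pure solutions leave a residue that more dilute feeds containing sulfate largely avoid.

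Continuing decline suggests accumulating silica or phosphate with process water, or dissolution or ageing of the oxide with clean solutions. Analyse the spent strip for the bed metal and a digest of the granules for foulants.

Finally, compare fresh and fully reconditioned granules at the same pH, and replace the medium if uptake remains inadequate.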